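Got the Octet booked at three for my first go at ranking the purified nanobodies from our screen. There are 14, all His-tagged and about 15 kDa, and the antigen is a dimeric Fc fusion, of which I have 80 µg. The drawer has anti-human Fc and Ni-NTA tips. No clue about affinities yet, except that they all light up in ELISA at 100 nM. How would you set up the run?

Load the antigen on anti-human Fc tips and keep the nanobodies in solution. Using Ni-NTA would let the dimer bind avidly and flatten your ranking.

- Soak tips for 10 minutes in PBS with 0.1% BSA and 0.02% Tween 20, and use that buffer throughout.
- Load antigen at 5 µg/mL to about 1 nm. Eight 200 µL wells take only 8 µg.
- Screen all 14 at 100 nM (1.5 µg/mL), with 60 seconds of baseline, 180 of association and 600 of dissociation at 1,000 rpm.
- Subtract a loaded tip in buffer, and check binding to irrelevant Fc.
- Between batches, regenerate in 10 mM glycine, pH 1.7, and reload.

Expect small signals and rank by off-rate. Retry weak ones at 500 nM, then run threefold dilutions of the best for KD.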